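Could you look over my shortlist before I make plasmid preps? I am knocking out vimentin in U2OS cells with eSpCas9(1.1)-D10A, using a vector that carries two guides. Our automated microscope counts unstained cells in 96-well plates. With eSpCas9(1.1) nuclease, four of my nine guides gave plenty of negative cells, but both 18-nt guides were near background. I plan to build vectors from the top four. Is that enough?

Keep all nine. Guides that barely cut with this nuclease, whether shortened, extended or standard, can succeed in D10A pairs, so neither those images nor length should disqualify one.

Build every opposite-strand, PAM-out combination within roughly 100 bp into your nickase vector. Transfect three times independently, with non-targeting and single-guide controls. Image around day 10, subtract background from the negative fraction, and divide by the day 3 transfected fraction. Abandon a guide only when all its combinations clearly lose.

Evidence for rescue is narrow, so confirm your winners by repetition and sequencing.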